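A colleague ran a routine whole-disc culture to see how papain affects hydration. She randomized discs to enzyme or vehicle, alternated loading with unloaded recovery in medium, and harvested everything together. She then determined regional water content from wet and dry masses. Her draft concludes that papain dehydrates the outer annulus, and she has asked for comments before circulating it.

The randomization and common harvest support a difference between groups, but the conclusion assumes that the controls held still. Outer annulus can gain water in culture, probably because the surrounding muscle and ligament are gone. Treated tissue that stayed near its original level would then look dehydrated. This rests on little evidence, and experience elsewhere is mixed, so she should test it under her own conditions.

The repeat should allocate each animal's discs at random to vehicle, papain or immediate sampling on day 0, with one washing procedure. Fresh discs from unrelated animals would confound culture with animal differences.

For each region she should report vehicle minus day 0, papain minus day 0 and papain minus vehicle, modeling animal and correcting the intervals for multiplicity. Her claim stands if papain falls below day 0, though any control gain must also be reported. If controls rise and the papain interval stays within a prespecified margin of day 0, treated tissue simply lacked the swelling.

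Meanwhile, the draft should say "lower water content than cultured controls."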